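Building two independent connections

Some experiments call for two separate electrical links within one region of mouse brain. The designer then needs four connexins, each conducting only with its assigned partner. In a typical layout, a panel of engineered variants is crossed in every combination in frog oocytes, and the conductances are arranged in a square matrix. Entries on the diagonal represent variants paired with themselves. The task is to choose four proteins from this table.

A positive diagonal entry calls for a mammalian measurement. Striking out that variant immediately may eliminate a workable set, since oocyte self-coupling does not always carry over to mammals. How often the hosts differ is unknown, as the evidence comes from one protein. Rebuild the matrix for promising candidates by paired patch recording in mammalian cells deficient in Cx43 and Cx45, using untransfected pairs as the baseline. Retain variants that conduct with their partners and have unwanted currents at background, within limits the circuit can tolerate. Reserve redesign for those failing this second matrix.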